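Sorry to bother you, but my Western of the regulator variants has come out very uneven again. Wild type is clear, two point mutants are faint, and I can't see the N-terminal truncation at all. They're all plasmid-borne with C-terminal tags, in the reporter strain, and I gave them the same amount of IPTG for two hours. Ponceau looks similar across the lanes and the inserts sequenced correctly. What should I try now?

My best bet is that the variants are less stable than wild type, since similar Ponceau staining argues against uneven loading. The main possibilities, likeliest first, are these:

- They misfold and are degraded. Try inducing at 25 to 30 °C, and harvest straight into hot SDS sample buffer.
- The truncation is poorly translated, because changing the first codons can affect initiation. Check its start codon and ribosome binding site spacing, then restore the first five to ten native codons or move the boundary to a predicted linker.
- They aggregate. If you blotted cleared lysate, they may be in the pellet, and cooler, weaker induction should help.
- The truncation passes through the membrane. If it is below about 20 kDa, use 0.2 µm PVDF and a shorter transfer.

First, run whole cells, supernatant and pellet from fresh transformants induced at 37 and 25 °C. If whole-cell levels are still low, add 200 µg/mL chloramphenicol (spectinomycin if the strain is resistant) and sample at 0, 10, 30 and 60 minutes. Rapid loss indicates degradation, while a faint but steady band suggests poor synthesis.

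If the truncation stays invisible, try an N-terminal MBP or SUMO fusion, with a matching wild type. For the reporter assay, match protein levels so that low abundance isn't mistaken for lost activity. Blot each construct at 0, 3, 5, 10, 15, 100 and 1000 µM IPTG and choose its own dose, with an empty-vector control at each dose you use. This is worth trying even with a high-copy T7lac plasmid in a strain without T7 polymerase, where expression can still respond to IPTG. If levels won't match, compare only variants of similar abundance.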